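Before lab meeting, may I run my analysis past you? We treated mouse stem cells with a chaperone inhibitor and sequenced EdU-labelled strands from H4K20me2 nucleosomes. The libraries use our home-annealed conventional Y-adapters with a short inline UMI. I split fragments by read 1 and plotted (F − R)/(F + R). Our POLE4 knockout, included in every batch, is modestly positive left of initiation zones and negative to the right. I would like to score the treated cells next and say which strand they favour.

Go ahead with your formula. A reversed score is called for when libraries read the nascent strand's complement, which is reported for IDT xGen UDI-UMI adapters in SCAR-seq. Yours are conventional Y-adapters, and carrying a UMI is no reason to flip anything. Your POLE4 knockout also shows its known lagging bias the right way round.

Calculate (F − R)/(F + R) for the treated cells and average around the same zones. Call a profile shaped like the knockout's lagging-biased, and call its mirror image leading-biased.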